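What if your control has already moved before the experiment begins?

Fungal geneticists put a gene under a drug-operated off switch and compare cells with and without the drug. But the undrugged strain can already be defective, possibly because it has lost normal regulation, so the gene looks less important than it is.

Oral biologists deliver product extracts in artificial saliva and measure inflammation. For unknown reasons, the saliva alone can raise an inflammatory signal in cell monolayers and mask the product's effect. Both baselines have shifted towards the effect being sought.

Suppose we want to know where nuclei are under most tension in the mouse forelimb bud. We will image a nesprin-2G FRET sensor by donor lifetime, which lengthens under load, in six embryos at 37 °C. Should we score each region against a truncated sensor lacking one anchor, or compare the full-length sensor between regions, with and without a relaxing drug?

The first option takes its zero from an altered molecule. If an alteration imitates the effect, subtraction removes real signal. Truncation corresponds to the switch or the saliva, and a lengthened lifetime to the defect or the inflammation, so loaded nuclei could appear slack or even compressed.

Truncated controls usually read shorter than their sensors. In mouse limb buds, however, this one reads longer, although the evidence comes from one laboratory and the cause is unproven.

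Take the second option, with embryos as replicates. Rho-kinase inhibition should shorten the sensor's lifetime relative to vehicle, and a donor-only construct should read longest. Compare the truncated control's mean with the sensor's, and check that it localises correctly and stays steady across regions. When fitting, treat the fast decay as probable autofluorescence: estimate its lifetime from the whole field, fix that for each nucleus, and report only the slower component.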